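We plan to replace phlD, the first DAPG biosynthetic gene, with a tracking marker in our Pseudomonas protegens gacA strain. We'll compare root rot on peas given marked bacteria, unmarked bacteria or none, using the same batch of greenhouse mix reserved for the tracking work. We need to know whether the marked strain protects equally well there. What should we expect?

Similar protection is quite plausible. You are removing one step and scoring only the final effect, so a second route could cover the loss. That happens with annexin A2, a protein cut by two enzymes, where blocking either leaves much the same fragment. Your strain might obtain phloroglucinol from the mix and convert it to DAPG with its remaining enzymes.

That would undermine a claim that DAPG is unnecessary. But you are asking how well the strain performs, in the very mix where you'll use it. Protection from borrowed precursor counts just as much as any other kind.

Run your three treatments with enough pots to detect a loss you would care about. If both strains beat the untreated control and match each other, use the marked one.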